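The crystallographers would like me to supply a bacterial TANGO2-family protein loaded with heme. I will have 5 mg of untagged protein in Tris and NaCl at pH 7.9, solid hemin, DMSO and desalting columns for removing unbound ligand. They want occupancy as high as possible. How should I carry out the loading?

Running the column ends the reaction, so I am really choosing a deadline for a process that I have never timed. If I copy one from faster systems, unfinished work will pass for poor capacity. The oxidative burst of horse neutrophils is misjudged this way: it peaks near an hour, for reasons unknown, and a half-hour recording suited to other mammals makes it look feeble.

If I desalt after the brief incubation that a globin needs, I could strip away hemin that has yet to bind. I would collect mostly empty protein and decide that the complex cannot be made.

In this family, ferric hemin can take more than four hours to produce a Soret peak, whereas with DTT the peak comes sooner and grows larger. That rests mostly on one homolog, and the reason is unproven, so I need a pilot.

I will mix 10 µM protein and 10 µM hemin, with and without 5 mM fresh DTT, and scan hourly through six dark hours at 20 °C. Since DTT can degrade heme in air, I will subtract hemin-only as well as protein-only controls of the same age. I will load the bulk under the better redox condition, concentrated and with excess hemin, desalt only once the 412 nm peak has stopped growing, and then check occupancy, since weakly bound heme can be lost on the column.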